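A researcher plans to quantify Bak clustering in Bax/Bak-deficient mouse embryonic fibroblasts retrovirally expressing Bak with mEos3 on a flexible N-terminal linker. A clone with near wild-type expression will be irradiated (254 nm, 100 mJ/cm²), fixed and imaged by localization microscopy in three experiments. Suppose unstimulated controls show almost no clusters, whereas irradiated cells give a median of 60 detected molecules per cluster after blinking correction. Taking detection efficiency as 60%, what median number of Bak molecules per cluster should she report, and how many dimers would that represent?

Because the cells lack endogenous Bak, every Bak molecule carries one mEos3, and there is no untagged pool to allow for. Blinking has already been corrected, so the remaining adjustment is for tags that went undetected.

The count would mean little if the tag prevented Bak from reaching mitochondria or becoming activated. However, Bak is anchored by its C-terminal helix, and the tag sits on a flexible linker at the opposite end. The protein also behaves as functional Bak should: at near wild-type levels, it stays dispersed in resting cells and assembles after an apoptotic stimulus, with no Bax or untagged Bak to recruit it. A fusion that was inert or simply aggregating would be unlikely to do that, so the tag gives no reason to alter the estimate.

Dividing the detected median by the detection efficiency gives 60/0.60 = 100, and each dimer contains two molecules. She should report a median of about 100 Bak molecules per cluster, equivalent to about 50 dimers.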